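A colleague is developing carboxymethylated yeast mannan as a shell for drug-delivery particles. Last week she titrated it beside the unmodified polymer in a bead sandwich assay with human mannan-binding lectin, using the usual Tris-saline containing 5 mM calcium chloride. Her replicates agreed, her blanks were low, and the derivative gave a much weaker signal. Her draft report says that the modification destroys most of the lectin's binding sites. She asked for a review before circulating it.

The bench work is careful, but one buffer cannot support that conclusion. Standard 5 mM calcium can exaggerate a carboxylated mannan's disadvantage with this lectin. For TEMPO-oxidized mannan, 30 mM and above can win back some, though not all, of the signal without lifting the native curve. Whether carboxymethyl groups behave similarly is not established, so she should test it directly.

She may object that calcium outnumbers her carboxylates by thousands to one. That shows the solution is not being drained of calcium. It says nothing about ions associating near the chain, screening its charge or altering its shape.

The essential revision is to repeat both titrations at 5, 30 and 100 mM CaCl₂. A suitable base is 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 at pH 7.4. Beads should stay at their assigned calcium level from capture through every wash to detection. Twofold dilutions should start at 100 ng/mL and continue far below 3 ng/mL, since unmodified mannan can saturate around there. Every level needs its own blank, and EDTA in excess of calcium should eliminate binding.

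For each buffer, she should choose an unsaturated, blank-subtracted signal and divide the derivative concentration that produces it by the unmodified concentration that does. If this ratio, R, shrinks while the unmodified curve is stationary, her original buffer contributed to the gap. Her headline figure should come from the lowest level at which R stops changing, with more levels added if necessary and all of them shown.

As a further precaution, she can compare 30 mM calcium with 5 mM calcium plus 75 mM extra NaCl. These have equal ionic strength, so similar recovery would point to general charge screening.

Even the residual gap is not a count of destroyed sites, because a sandwich signal combines capture and detection. Blaming chain breakage would require size-exclusion chromatography with light scattering. Finally, high calcium is diagnostic, and claims about particles in blood need measurements near 1.2 mM free calcium.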